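Can a control be untreated if we had to do something to it to get a reading?

Neurons in the mouse dentate gyrus fire rarely, so imagers favour sensitive, slow calcium indicators. Strongly expressed, these proteins make the neurons more excitable, possibly by buffering calcium, and can bring on seizures weeks later.

Zebrafish embryos are routinely held still with tricaine. Given during mild heating, this anaesthetic abolishes the response of a reporter for the heat shock gene hspb11, probably because the reporter depends on muscle activity.

In both cases, an aid to observation changes the thing observed, and the controls receive it too.

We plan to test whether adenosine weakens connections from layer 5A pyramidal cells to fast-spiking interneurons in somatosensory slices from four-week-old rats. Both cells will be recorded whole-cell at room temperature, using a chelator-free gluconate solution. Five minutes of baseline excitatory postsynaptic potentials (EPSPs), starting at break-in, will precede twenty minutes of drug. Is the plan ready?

Here the aid to observation is the pipette, whose contents gradually replace each cell's soluble constituents. Disturbing working machinery can suppress it, as the anaesthetic does, or drive it harder, as the indicator does. Unlike tricaine, however, the pipettes can't be saved for a final readout, so their effect must be timed.

At this connection, presynaptic dialysis appears to raise release probability even without chelator. EPSPs nearly double over 20–30 minutes, while failures and the paired-pulse ratio fall. Adenosine could halve transmission and seem almost inactive.

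First record untreated pairs for 50 minutes. Don't borrow expectations from layer 2/3, where the equivalent connection is stable. To locate the drift, hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then do the reverse in other pairs. Only the fresh pyramidal cell should restart it. For the drug test, wait 30 minutes from presynaptic break-in and require 50–100 flat baseline sweeps.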